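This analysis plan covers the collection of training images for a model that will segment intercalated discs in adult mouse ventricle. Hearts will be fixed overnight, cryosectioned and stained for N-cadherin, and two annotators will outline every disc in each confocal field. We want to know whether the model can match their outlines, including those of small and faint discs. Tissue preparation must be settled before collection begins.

Hearts will be perfused and fixed overnight at 4 °C in 3% glyoxal, made from 7.5 mL of 40% stock and 92.5 mL of PBS. We will not borrow a brain or cell recipe, because these often contain 0.8% acetic acid. In mouse heart fixed overnight, that addition lowers N-cadherin signal-to-noise severalfold with at least one antibody, although several other targets suffer less. Faint discs could then escape both annotators, and the model would learn their omissions. Only hearts fixed without acid or ethanol will enter the training set.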